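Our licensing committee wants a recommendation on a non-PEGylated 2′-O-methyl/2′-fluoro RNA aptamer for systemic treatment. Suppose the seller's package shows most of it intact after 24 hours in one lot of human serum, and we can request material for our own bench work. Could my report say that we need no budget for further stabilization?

Aptamers of this kind can last a day in one human serum yet be half degraded within minutes to hours in another. You could write "half-life above 24 hours in the lot tested", but "needs no stabilization" would overreach.

Request duplicate 37 °C gel time courses (0, 0.25, 1, 4 and 24 hours) in that lot and at least three other identically handled sera, none heat-inactivated. Include unconjugated pegaptanib oligonucleotide to show each lot's severity, without making it an acceptance standard. Should lots differ severalfold, try keeping them all and tabulating each. Leave the budget open until then.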